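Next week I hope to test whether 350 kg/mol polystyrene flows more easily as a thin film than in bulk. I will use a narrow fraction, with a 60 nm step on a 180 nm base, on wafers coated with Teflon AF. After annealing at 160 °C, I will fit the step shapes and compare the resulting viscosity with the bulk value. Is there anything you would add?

Ordinarily you would fit assuming no slip, but polystyrene slips on Teflon AF, with a slip length b near 350 nm for your chains. Theory predicts a viscosity severalfold too low, mimicking the effect you seek.

Anneal an identical step on bare silicon alongside. Fit its height h using ∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³] with b = 0, obtaining v, surface tension over viscosity. Fix v and the measured thicknesses, then fit only b on the coating. Use the silicon viscosity for your comparison with bulk.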